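The repressor GAL80 is meant to switch off a transgene in chosen fly neurons, so that their role can be tested. Some of those neurons can stay on, probably because they make too little repressor for the activator present. An effect that persists may therefore come from cells believed to be excluded.

Tracer injections are meant to identify mouse cortical neurons that project to lower brain regions. Small injections miss the earliest-born group, which is then assigned to another class by default. With either tool, treating the intended reach as the actual reach misclassifies cells and hides their contribution.

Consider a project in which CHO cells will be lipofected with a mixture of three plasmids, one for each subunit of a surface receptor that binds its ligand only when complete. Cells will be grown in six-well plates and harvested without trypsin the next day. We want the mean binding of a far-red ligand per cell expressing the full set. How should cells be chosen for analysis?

The mixture is intended to do three things in every cell, but may do only some. Cells missing a subunit would correspond to the escaping neurons, and calling them complete would be another assignment by default. Mean binding would come out too low.

In lipofected A549 cells, only about half of those expressing anything detectably express all three plasmids, despite abundant uptake. The reason is unknown, and more DNA does not help, although a second repressor copy is worth trying in flies. For CHO cells, suspect a shortfall and measure it. Put a different reporter on each plasmid, avoiding the ligand's channel. Set each gate with a transfection omitting that plasmid, report any-positive and triple-positive fractions separately, and measure binding in the triple positives.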